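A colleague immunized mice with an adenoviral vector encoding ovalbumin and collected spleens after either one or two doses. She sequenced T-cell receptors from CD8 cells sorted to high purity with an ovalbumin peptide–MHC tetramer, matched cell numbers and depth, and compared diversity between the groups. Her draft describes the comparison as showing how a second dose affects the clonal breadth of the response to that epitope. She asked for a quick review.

Her reading is sound. Attribution becomes a problem when receptors come from unsorted blood, where an empty vector can lower diversity about as much as a vaccine does, even if ELISPOT strongly favors the insert. Such data need a sequenced empty-vector group before the antigen gets any credit. Her libraries, however, came from tetramer-sorted cells, so clones responding to the vector preparation were essentially excluded before sequencing. She can keep the comparison, treat each mouse as a replicate, and report the result for that epitope as drafted.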